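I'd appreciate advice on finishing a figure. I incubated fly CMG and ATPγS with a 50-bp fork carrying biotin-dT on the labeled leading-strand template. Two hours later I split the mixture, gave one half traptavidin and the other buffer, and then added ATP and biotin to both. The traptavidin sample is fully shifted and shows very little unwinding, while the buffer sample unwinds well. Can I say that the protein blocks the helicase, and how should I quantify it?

Yes, that is the appropriate reading. Low yield can reflect poor loading when a bulky protein occupies a short fork ahead of CMG's arrival. Your two samples came from a single loading mixture, which you divided before either saw traptavidin, so they began with the same amount of loaded helicase. The persistent shift also shows that the obstacle remained on the DNA. Strong inhibition is expected because CMG travels along the leading-strand template.

Go ahead with routine quantification. Subtract local background from each band, then divide released-strand signal by total lane signal, counting both shifted and unshifted species. Correct for any free strand in the starting substrate using a lane without enzyme. Repeat with independently assembled reactions, and plot the paired buffer and traptavidin values beside a representative gel.

In the legend, give the modified strand, the sequence of additions and the reaction time. State that leading-strand traptavidin strongly inhibits unwinding over that interval. You would need a time course only if you also wanted to say how long the arrest lasts.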